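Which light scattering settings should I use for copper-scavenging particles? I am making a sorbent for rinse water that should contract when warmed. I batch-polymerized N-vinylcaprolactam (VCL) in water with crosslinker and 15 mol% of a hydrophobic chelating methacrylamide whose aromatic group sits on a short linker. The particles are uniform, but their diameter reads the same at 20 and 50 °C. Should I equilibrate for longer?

Heating shrinks such particles only if they contain poly(VCL), and uniformity cannot show that they do. Fast comonomers with hydrophobic groups close to the backbone can exclude VCL instead of gaining a shell. That is known for a few pyrazole monomers, so test yours before changing settings. Run proton NMR on a weighed, dialyzed, dried portion with an internal standard. Nearly pure comonomer without poly(VCL) signals would explain your readings. In that case, try a long-spacer methacrylate, or add your ligand about three minutes after initiation to reduce enrichment, and measure composition again.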